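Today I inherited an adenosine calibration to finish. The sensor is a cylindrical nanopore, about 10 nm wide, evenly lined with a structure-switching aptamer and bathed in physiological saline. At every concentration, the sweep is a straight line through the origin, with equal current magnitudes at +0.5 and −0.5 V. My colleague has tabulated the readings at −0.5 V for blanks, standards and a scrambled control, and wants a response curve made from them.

Does the choice of voltage matter here? It would in a rectifying pore, where changes in the aptamer layer's charge density and permeability tend to cancel on the high-current branch and add on the low-current branch. These sweeps are linear and symmetric at every concentration, however, so both polarities carry the same information.

I will use the −0.5 V table as supplied. I will calculate (|I| − |Iblank|)/|Iblank|, plot it against adenosine concentration, check that the scrambled control stays flat and report the range over which the standards respond.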